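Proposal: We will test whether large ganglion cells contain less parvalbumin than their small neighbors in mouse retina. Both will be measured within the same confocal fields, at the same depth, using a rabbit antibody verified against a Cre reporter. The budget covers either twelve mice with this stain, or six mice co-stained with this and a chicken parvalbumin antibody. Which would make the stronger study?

Review: Most readers will worry about staining variation between slides, but your comparison within fields takes care of that.

What remains is that two kinds of cell are being judged through one reagent. Should its efficiency depend on the kind of cell, every replicate inherits the same error, and a larger sample only narrows the interval around a biased answer.

This is a real possibility here. Large ganglion cells can appear dim with rabbit anti-parvalbumin and bright with chicken anti-parvalbumin, while both agree with the reporter about which cells are positive. The evidence is largely qualitative, and neither the cause nor the truthful antibody is known. Twelve mice could nonetheless appear to confirm your hypothesis through detection alone.

Take the second design, since brightness differences between types need an independent antibody before they count as expression. Prefer a different epitope, titrate both reagents, and reserve tissue for single-antibody controls and a dye swap. Outline somata with a separate marker and estimate the large-to-small ratio in each mouse with each antibody. Claim a difference only if the two agree in direction and their discrepancy is small relative to it. Otherwise, report both staining patterns without averaging, and pursue an antibody-free measurement.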